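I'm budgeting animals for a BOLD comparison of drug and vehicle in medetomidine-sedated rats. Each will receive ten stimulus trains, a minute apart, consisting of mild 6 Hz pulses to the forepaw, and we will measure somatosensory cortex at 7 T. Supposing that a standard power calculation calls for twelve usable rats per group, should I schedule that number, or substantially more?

Repeated trains in sedated rats do raise the question of whether each group will divide into different kinds of responder. If it does, pooling blurs the comparison, and separating the kinds leaves fewer animals in each.

That happens with high-frequency fimbria/fornix stimulation. About half of rats have an extended first hippocampal response and altered late responses, so late trains are compared within classes defined by the first. The probable cause is afterdischarges, which require intense, synchronous driving of the circuit. Mild pulses to a paw arrive through normal sensory pathways and don't supply that drive, so this reason for enlarging the groups doesn't apply.

Schedule twelve usable rats per group, with your normal allowance for technical losses. Interleave drug and vehicle sessions, average the responses to obtain one value per rat, and compare the complete groups as your power calculation assumes.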